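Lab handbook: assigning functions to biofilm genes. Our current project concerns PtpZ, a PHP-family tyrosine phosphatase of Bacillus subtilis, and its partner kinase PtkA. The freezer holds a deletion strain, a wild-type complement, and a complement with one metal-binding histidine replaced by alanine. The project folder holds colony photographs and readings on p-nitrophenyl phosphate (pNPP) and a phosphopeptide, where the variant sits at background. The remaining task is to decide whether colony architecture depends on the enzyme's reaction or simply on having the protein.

Confirm that the variant cannot dephosphorylate PtkA before interpreting any colonies.

1. Also change the catalytic arginine in motif III to alanine. This is the safer candidate, because a histidine variant can fail on both artificial substrates yet still strip its kinase. How often that happens is unknown.
2. Purify autophosphorylated kinase from Escherichia coli, so that you test the natural target.
3. Incubate 5 µg each of kinase and phosphatase in 50 µl at pH 8 with 1 mM manganese chloride for two hours at 37°C. Long incubation exposes slow enzymes. Optimize with wild type first, since pH and metal matter.
4. Include wild-type, no-enzyme, and EDTA tubes to establish the signal range and metal dependence.
5. Blot for phosphotyrosine and total kinase, which corrects for loading. Divide each ratio by the no-enzyme ratio, and accept only variants that stay near one.
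6. Complement with an accepted variant, checking abundance and folding, since damaged protein also fails to rescue. Failure then suggests catalysis is needed. Rescue with PtkA still hyperphosphorylated supports a noncatalytic role.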